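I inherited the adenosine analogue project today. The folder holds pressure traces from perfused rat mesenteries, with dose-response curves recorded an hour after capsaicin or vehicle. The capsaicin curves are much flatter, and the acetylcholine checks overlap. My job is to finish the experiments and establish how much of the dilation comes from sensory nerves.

My first instinct is to trust those checks, but they only show total relaxation. CGRP, the peptide capsaicin releases, can leave almost no stimulated endothelial nitric oxide (NO) after an hour, with prostanoids filling the gap. I could be counting lost NO as lost nerve activity. Waiting longer may not help, because NO synthase expression falls by three hours.

So I need an NO-only readout first. I'll keep spare beds in 10 µM indomethacin from 15 minutes beforehand, constrict with 70 mM KCl exchanged for sodium, and give a minute of 100 nM acetylcholine, before and an hour after capsaicin or vehicle. If that response shrinks while the NO donor SNAP (300 nM) still works, I'll report an endothelial treatment effect and keep those beds in the analysis.

Next I'll rerun the analogue at matched phenylephrine tone with indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. Under both drugs, vehicle minus capsaicin percentage relaxation is my evidence for nerves. I'll corroborate it using the antagonist CGRP(8–37), at 300 nM, in beds never given capsaicin.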